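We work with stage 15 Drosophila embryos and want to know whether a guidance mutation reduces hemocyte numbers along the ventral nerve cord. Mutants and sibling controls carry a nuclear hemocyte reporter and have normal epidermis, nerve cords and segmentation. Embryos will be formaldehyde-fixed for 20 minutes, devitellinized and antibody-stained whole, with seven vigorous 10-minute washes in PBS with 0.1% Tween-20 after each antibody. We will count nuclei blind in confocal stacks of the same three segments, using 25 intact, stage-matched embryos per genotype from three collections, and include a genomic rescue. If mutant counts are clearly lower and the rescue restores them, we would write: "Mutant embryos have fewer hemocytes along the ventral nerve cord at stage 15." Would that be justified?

What I'm counting is stained, reporter-positive nuclei in three segments. A lower count could mean absent hemocytes, or hemocytes that were lost or missed during processing.

Could fourteen vigorous washes remove them? They are loosely attached in life, but here they are crosslinked in place beneath the epidermis. The embryos stay whole, the mutant epidermis is normal, and only intact specimens are scored. There is no exposed surface from which to rinse them, as there would be in a fillet.

Could antibody fail to reach them? The vitelline membrane is removed, and stage 15 precedes the cuticle barrier that hampers later staining. The cells lie just under the ventral surface, within easy confocal reach, and normal epidermis gives me no route to a genotype-specific barrier.

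Could cells be present but uncounted? A guidance defect might clump them, but nuclei several micrometres across remain separable in confocal stacks, which is the advantage of a nuclear label. Reporter silencing would also be rescued, so rescue alone doesn't exclude it. However, the mutation affects guidance rather than hemocyte specification, and antibody detection of accumulated reporter should tolerate moderate expression changes. Nuclei would have to go essentially dark to escape counting.

Delayed development or a distorted counting region would lower counts too, but stage matching, normal nerve cords and segmentation, and fixed segments address those. Blinding handles scoring bias, three collections guard against one bad batch, and siblings plus rescue tie the difference to the gene.

Finally, the hemocytes might simply be elsewhere in the embryo. That would leave the sentence true, since it claims only fewer along the cord at this stage, without specifying total number or mechanism.

I'd go ahead as planned. Clearly lower counts restored by the rescue would justify the sentence as written.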